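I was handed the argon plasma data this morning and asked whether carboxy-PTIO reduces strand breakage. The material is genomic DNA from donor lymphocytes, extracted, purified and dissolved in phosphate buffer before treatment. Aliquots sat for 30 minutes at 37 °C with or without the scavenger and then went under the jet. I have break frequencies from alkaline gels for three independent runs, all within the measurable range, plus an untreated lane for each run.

I should compare the exposed aliquots with and without scavenger in the ordinary way. For each run, I'll subtract the untreated break frequency from both, divide the scavenger value by the buffer value, and take that ratio from one. Then I'll report the mean protection and its spread.

The words "lymphocytes" and "carboxy-PTIO" did make me pause. In intact lymphocytes, that compound can give something like 60% comet damage unaided, and plasma then moves the score no further. An apparent lack of protection in cells is unreadable without unexposed cells given only the scavenger. Experience differs between systems, though, and in certain other cells and assays it looks innocuous or even helpful.

But this DNA was purified before it met the reagent. There was no metabolism to disturb, no membrane to injure and no cellular nuclease to set off. These samples are naked DNA, just as plasmid is, so I have no reason to hold up the analysis for a cell toxicity screen.

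My conclusion will refer to purified DNA. Anyone extending it to living cells should check the compound alone on those cells first.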